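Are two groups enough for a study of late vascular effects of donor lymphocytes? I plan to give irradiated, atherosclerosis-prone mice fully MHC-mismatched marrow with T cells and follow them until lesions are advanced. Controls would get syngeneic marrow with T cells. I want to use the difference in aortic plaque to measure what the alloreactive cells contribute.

I'd add a marrow-only group for each donor. Your comparison swaps the whole blood-forming system along with the T cells.

With the milder BALB/b mismatch in LDL-receptor-deficient B6 mice, donor T cells make early plaques larger. Even so, those grafts can look better than B6 grafts from a different run. One suspicion is that the marrow passes on its strain's resistance, though I wouldn't bet against batch effects or mismatch altering recovery. Not every lab sees the same thing, and with full mismatch and late lesions I'd treat this design as a first try.

Transplant all four groups together, then measure plaque, cholesterol and chimerism. For each donor, subtract mean plaque with marrow alone from mean plaque with marrow plus T cells. Call the effect alloreactive only if the mismatched donor shows the larger rise. Comparing the marrow-only groups will tell you whether a baseline gap would have skewed your original design.

Full mismatch can cause severe graft-versus-host disease, so set humane endpoints and run a small four-group pilot before committing to the large study.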